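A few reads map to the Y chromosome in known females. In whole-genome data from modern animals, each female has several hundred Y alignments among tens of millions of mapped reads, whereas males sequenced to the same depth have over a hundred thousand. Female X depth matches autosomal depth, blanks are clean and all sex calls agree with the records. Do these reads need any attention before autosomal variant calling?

No, you can go ahead with autosomal variant calling. Several hundred Y alignments, well under 1% of the male count, are normal background in females. They mostly come from repeats and sequence shared between X and Y, which the aligner sometimes places on the wrong chromosome. Your X depths, blanks and records all support that reading.

There is no need to remove them or remap, as reads placed on Y don't enter autosomal calls. If you automate the sex check, use Y reads as a fraction of mapped reads, with a cutoff well between your two groups, so this background doesn't trigger flags.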